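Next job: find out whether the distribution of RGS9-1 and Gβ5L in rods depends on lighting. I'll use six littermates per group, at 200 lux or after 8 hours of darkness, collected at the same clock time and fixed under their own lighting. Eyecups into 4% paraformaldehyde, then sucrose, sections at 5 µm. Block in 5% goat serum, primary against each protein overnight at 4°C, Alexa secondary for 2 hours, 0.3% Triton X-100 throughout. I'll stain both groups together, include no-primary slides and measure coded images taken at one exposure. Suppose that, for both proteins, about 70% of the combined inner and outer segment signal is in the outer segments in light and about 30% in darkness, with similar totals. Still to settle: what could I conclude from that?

Could lighting just alter epitope access while the proteins stay put? Starting from 70 outer and 30 inner units, masking alone would have to cut the outer signal to about 13 to make it 30%, more than halving the total. My totals are similar. Masking would therefore need a nearly equal unmasking in the inner segments, for both antibodies, which is contrived beside two partners moving together. Matched clock times cover circadian effects, and shared staining and exposure make the totals comparable.

I could conclude that the distribution of RGS9-1 and Gβ5L depends on lighting, with both favouring outer segments at 200 lux and inner segments after 8 hours of darkness.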